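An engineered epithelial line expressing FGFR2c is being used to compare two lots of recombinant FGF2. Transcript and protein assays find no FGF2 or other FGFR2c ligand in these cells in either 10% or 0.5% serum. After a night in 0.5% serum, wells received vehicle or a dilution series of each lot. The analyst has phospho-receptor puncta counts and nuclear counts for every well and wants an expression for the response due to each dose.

Most people would subtract the starved vehicle reading, and that works here. Below saturation, puncta per nucleus approximate S = B + k(E + A), where B is background, k is responsiveness, E is endogenous ligand and A is added ligand. Starvation can hide self-activation by shrinking E while sparing k. That effect varies across labs and cell types, so check ligand in both media for any new line. These cells make none in either, giving E ≈ 0 and S(A) − S(0) ≈ kA. Keep the starvation step, subtract vehicle, and compare the lots' initial slopes.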